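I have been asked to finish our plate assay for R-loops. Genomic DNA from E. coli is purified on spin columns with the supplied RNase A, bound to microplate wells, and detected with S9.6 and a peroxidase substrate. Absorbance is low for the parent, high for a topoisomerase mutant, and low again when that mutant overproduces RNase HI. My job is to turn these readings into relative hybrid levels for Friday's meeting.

The only ribonuclease these preparations have been given is RNase A, which prefers single strands. Double-stranded RNA could have reached the wells, and S9.6 binds it just five or six times more weakly than hybrid. A plate reader cannot tell them apart.

Does the rescue settle it? No, because structured RNA can also build up in the mutant and fall with extra RNase HI. I could get this ranking from either molecule.

So I need two matched portions of each preparation, about 300 ng apiece, in RNase III buffer. Both get about 2 units of RNase III, and one also gets RNase H. After three hours at 37°C, I will phenol/chloroform extract, ethanol precipitate and coat equal amounts on one plate.

For each strain, hybrid signal is the RNase III absorbance minus the double-digest absorbance. The parent cannot serve as everyone's blank, since carryover varies by strain. Double-digest wells should read close to empty ones; otherwise I will digest longer. Until then, my slide can only say "S9.6-reactive material."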